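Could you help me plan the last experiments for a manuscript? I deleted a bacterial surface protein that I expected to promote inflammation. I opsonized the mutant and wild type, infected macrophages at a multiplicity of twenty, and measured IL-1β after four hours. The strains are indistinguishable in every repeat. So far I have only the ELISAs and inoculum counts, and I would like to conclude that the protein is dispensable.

Find out how many bacteria of each strain actually get inside. Your mutant could be a poorer inducer that makes up the shortfall by being ingested more often.

Set up both strains side by side, with and without opsonization, checking inocula and growth in your medium. Spin them onto the cells, wait half an hour, and give an hour of antibiotics shown to kill both. Wash, lyse gently, and plate, expressing recovered bacteria as a percentage of input. Confirm with differential inside/outside staining. Leave companion wells in antibiotics for four-hour cytokine and survival counts.

Next, establish whether entry matters, because outside bacteria can stimulate release and opsonization alone can reduce it. The evidence varies between systems, so test yours. Run all four groups with and without cytochalasin D and verify the block, or vary the inocula until intracellular numbers match.

Excess mutant uptake suggests masking if blocking reduces IL-1β or matched loads uncover a deficit. Unchanged release under a working block argues against it. For now, write that release was similar at equal opsonized input and that the protein's role is unresolved.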